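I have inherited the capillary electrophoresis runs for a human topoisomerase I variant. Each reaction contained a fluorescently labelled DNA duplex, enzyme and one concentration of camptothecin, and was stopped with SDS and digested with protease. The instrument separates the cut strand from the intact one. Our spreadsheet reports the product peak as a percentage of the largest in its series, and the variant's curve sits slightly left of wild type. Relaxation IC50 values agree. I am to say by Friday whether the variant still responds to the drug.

First I must return to the raw peak areas and calculate 100 × cut/(cut + intact) for every injection. The spreadsheet forces both enzymes to reach 100%, even if one cuts only a trace of the DNA. Such a variant could be resistant despite its leftward shift. Matching IC50 values cannot reassure me, since catalysis can be inhibited with little trapping.

Next I will check that the series reached saturation, used equal enzyme and duplex concentrations, and came from preparations with similar drug-free activity. A half-dead stock would mislead me too.

Then I will fit percent cut = baseline + A × c^h / (CC50^h + c^h), with concentration c, Hill slope h, midpoint CC50 and each enzyme's own no-drug baseline. My key number is the ratio of net plateaus, A(variant)/A(wild type), with replicate uncertainty. If A is tiny, I will distrust the midpoint.

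Preserved height and potency mean sensitive, and a collapsed height supports resistance. There is no validated boundary, so I will call a modest loss partial. The precedents are bacterial, which makes matched cells worth testing afterwards.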